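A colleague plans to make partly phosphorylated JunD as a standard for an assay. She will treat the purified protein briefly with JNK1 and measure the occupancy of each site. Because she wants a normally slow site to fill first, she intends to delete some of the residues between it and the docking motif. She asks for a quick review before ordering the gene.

Shortening the tether is the natural first move, but it fails to accelerate the slow threonines in purified c-JUN. There, local sequence outweighs downstream distance, and upstream placement strongly suppresses phosphorylation. Whether JunD behaves likewise is open, and labs' results on sequence versus position conflict.

She should first compare time courses for unaltered JunD and a version whose fast and slow sites trade places with their flanks, all downstream of the motif. If position decides the order, she should proceed with respacing. If sequence decides, she should move entire segments, and if neither dominates, vary both.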